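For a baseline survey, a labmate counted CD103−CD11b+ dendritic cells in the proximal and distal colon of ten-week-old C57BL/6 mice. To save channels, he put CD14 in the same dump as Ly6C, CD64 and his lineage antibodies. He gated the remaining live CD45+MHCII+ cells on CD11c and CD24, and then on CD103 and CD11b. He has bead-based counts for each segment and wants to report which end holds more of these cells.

The dump has removed some of the cells he set out to count. A colon-specific dendritic cell (DC) subset expresses CD14 and is abundant distally, so his regional comparison is biased. Simply omitting CD14 would admit atypical macrophages, which lack CD64, F4/80, CD88 and CX3CR1. Between them, these populations fill roughly 30% of a conventional CD64-based gate.

He should stain new mice with CD14 and CD26 on separate detectors. After excluding lineage, Ly6C, CD64 and preferably CD88, he can follow his existing gates to the CD103−CD11b+ parent and split it by the two markers. Staining controls define positivity, with CD103+ DCs as the CD14−CD26+ landmark and conventional macrophages as the CD14+CD26− landmark.

All CD26+ cells there count as DCs, whether or not they express CD14, while CD14+CD26− cells are macrophages. His answer is the parent count times the CD26+ fraction, measured for every segment of every mouse. His old files describe only CD14− DCs.

As this classification comes from one laboratory, he should check sorted fractions for dendritic versus vacuolated morphology.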